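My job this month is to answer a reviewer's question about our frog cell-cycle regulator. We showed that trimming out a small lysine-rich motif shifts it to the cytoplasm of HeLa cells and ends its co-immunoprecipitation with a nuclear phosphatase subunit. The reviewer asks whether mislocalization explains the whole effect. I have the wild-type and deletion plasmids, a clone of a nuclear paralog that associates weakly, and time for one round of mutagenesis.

My first impulse is to fuse a viral nuclear localization signal (NLS) to the deletion. But what would a restored band tell me? I would have put back something much like what I removed, and it might serve in binding from either terminus. That mechanism is conjecture, but I couldn't rule it out.

I need a changed motif that still drives its own import. First I'll check that it fits the classical monopartite core, since another class would need its tolerant positions mapped. Of the four core residues, importin cares least about the third. I'll make that one alanine and, for a milder change, borrow the paralog's third residue. Neither construct gets an extra NLS.

Microscopy comes next, followed by co-immunoprecipitation beside wild type and the deletion. If a mutant is nuclear and loses the phosphatase subunit, I can answer that the motif does more than import. If both associate, I can't claim the reverse, because the lysines might serve twice.

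In the same round, I'll convert each candidate NLS in the paralog to our motif and check localization. Stronger association would help, while no change could just mean poor access.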